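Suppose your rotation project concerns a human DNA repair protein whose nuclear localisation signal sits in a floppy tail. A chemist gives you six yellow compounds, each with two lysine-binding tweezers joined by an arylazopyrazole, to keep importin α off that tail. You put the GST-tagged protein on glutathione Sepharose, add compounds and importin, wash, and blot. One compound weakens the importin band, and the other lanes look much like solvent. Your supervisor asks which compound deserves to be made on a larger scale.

That blot cannot tell you yet. These compounds can stick to Sepharose, which removes inhibitor from solution or may tether importin to the beads. Your winner could simply be the one that does not stick. Incubate bait-free beads with importin and each compound. Lasting yellow colour or extra retained importin disqualifies the pull-down for that compound, which may still be a good inhibitor.

So compare all six in solution, by fluorescence anisotropy. First, order a Cy5-labelled peptide spanning the signal, allowing time for synthesis. Titrate importin into 50 nM peptide in PBS until it saturates. This gives your uninhibited KD.

Next, preincubate fresh peptide with each compound at one shared, soluble concentration, around 20 µM. Test the isomers separately, using 520 nm light for E and 365 nm for Z. Please remember that compound goes in before importin, because tweezers may fail to break up a tight complex. Order would not matter at true equilibrium, so standardise your timing and watch for drift.

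Now titrate importin from a stock containing the same peptide and compound concentrations. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD. F is total peptide, x is total importin, and r0 and rmax are the anisotropies without importin and at saturation.

Divide each apparent KD by the uninhibited value. Keep the largest reproducible shift, perhaps tenfold or more, and drop anything indistinguishable from solvent. These are not Ki or IC50 values. Extend curves that have not levelled off, and call it a tie if confidence intervals cannot separate them.

Record total intensity, include free dye and check for aggregation, since quenching alone proves no competition. The evidence for this approach is narrow, so confirm with full-length protein wherever the bead control passes. Blocking a peptide does not establish activity in cells.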